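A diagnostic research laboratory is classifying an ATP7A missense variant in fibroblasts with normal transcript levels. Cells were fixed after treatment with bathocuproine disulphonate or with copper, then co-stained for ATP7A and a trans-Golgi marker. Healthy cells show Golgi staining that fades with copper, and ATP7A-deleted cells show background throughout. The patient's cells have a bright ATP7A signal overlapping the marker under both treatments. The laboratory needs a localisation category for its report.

Compare the Golgi signal between the two treatments, and classify this variant as trapped because the signal persists in copper.

The reasoning follows from how the image forms. Brightness reflects local concentration, and the amount of ATP7A in the trans-Golgi network reflects the balance between arrival and departure. Copper normally favours departure, so the patch fades. Its fading in the healthy cells shows that the treatment worked. Its persistence in the patient's cells therefore indicates a failure of copper-induced relocation.

The dependence on concentration causes trouble when a line is blank under both conditions. Dispersed protein and absent protein then look alike, and a Western blot is needed to separate them. Here the protein is plainly visible in a known compartment, and the deleted cells show that the signal is specific. Microscopy is sufficient for this classification.

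Check several fields at identical exposure, using the marker to outline the Golgi, and report Golgi retention with loss of copper-regulated trafficking. The images do not measure pump activity or establish the patient's prognosis.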